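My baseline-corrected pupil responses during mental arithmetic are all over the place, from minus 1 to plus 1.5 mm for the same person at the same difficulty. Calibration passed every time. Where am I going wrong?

My first suspect is blinks or lost samples in the baseline. Arithmetic usually dilates the pupil by about 0.1 to 0.5 mm, so your range is too wide for effort alone. If a quarter of a 4 mm baseline is recorded as zeros, you get a false 1 mm dilation, and the same loss during the response gives a false constriction. Calibration only checks gaze position, so it won't catch this.

Plot the raw diameter and gaze position for your ten most extreme trials, starting a few seconds before the baseline. Zeros, spikes or sharp dips point to blinks. Remove them with about 100 ms of padding on each side, interpolate only gaps under about 500 ms, and then low-pass at 4 Hz. Subtract the median of the last 500 to 1,000 ms before the problem, dropping trials with over about 25% missing in either window.

If the traces are smooth but negative trials start high and fall, the pupil is probably still recovering from the previous answer. Allow 5 to 8 seconds after the response, and keep speech and key presses out of the measurement window. When solution times vary, a fixed window can also catch the peak on one trial and recovery on another, so try aligning to the answer.

Changes that follow screen transitions suggest a light response, while those that follow gaze shifts suggest the camera is seeing the pupil at an angle. People often look away to calculate. Spoken problems with a constant grey screen, a fixation cross and a chin rest help with both.

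Large, slow waves unrelated to the task suggest drowsiness, which calls for shorter blocks and breaks.

Even clean single trials vary by a few tenths of a millimetre, and some will be negative, so average 20 to 30 per difficulty. If the averages still look wrong, try a spoken digit span task. Failure to see dilation build from three to seven digits points to the recording or event timing.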